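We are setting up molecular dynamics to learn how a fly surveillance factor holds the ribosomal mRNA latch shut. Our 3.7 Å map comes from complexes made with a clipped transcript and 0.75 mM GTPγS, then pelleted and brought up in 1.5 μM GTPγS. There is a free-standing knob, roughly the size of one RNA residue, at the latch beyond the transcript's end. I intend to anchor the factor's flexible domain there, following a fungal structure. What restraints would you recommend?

An RNA-binding site left vacant can hold a free nucleotide from assembly, possibly even after pelleting and a nominal 500-fold dilution. Your knob may therefore be GTPγS. Restraining a domain to it would build the proposed mechanism into the simulation before it starts.

Settle its identity first. Compare its volume with an ordered nucleotide, and confirm that it has no connection to a chain. A small domain would be over ten times heavier and should show secondary structure. Next, fit GTPγS, even if the factor already contains one, checking for a stacked base and phosphates beside positive charges. Compare other additives and ions, using one half-map for refinement and the other for validation. Also check that flies actually conserve the fungal domain.

If GTPγS fits, describe it as a probable consequence of assembly at 0.75 mM. Precedent is slight, so test this with a preparation that omits or replaces it. Whether the knob looks like nucleotide or remains unidentified, apply no domain restraint there and do not cite it as evidence of latch closure by the factor.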